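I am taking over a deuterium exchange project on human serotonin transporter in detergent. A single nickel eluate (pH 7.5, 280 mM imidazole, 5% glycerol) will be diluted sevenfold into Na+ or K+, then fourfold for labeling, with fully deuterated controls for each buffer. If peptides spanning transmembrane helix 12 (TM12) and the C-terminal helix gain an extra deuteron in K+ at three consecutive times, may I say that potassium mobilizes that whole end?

Unequal loss of label during analysis is the obvious objection, but the fully deuterated controls let me correct for that.

Less obvious is that I would be changing one variable against a background that I have merely assumed to be neutral. Holding an additive constant doesn't hold its influence constant. If only one state feels it, I get a consistent, statistically sound difference that needs both the additive and my variable.

My background includes 40 mM imidazole before labeling and 10 mM during it. Added uptake on the K+ side could make a local change look like movement of the entire end. That matters here, since potassium's own effect on TM12 involves a short intracellular portion.

Imidazole is known to raise uptake in TM12 and the C-terminal helix, as well as TM10, in K+ but not appreciably in Na+, though nobody knows how. Equal carryover therefore wouldn't justify my claim. I will exchange protein into each buffer by size exclusion, keep detergent and lipids fixed, and verify ligand binding. Then I will measure both ions with and without pH-matched imidazole at the carryover levels. Gains seen only on add-back I will call imidazole-dependent, and I will limit the potassium claim to peptides that still gain without it.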